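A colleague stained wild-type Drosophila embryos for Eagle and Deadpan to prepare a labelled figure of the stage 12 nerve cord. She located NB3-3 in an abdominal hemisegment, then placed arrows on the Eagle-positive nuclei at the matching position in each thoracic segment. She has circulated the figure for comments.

Repeat the stain with Msh and Engrailed added, and place the arrows by marker. The thorax has five Eagle-positive neuroblasts per hemisegment at this stage, one more than the abdomen. That extra cell, proposed to be NB3-4, expresses Msh and occupies the spot where NB3-3 would be expected, so the thoracic arrows probably point to it. Ignore the two Engrailed-positive cells and find the remaining Eagle-positive neuroblast that lacks Msh. This is NB3-3, and it should lie one place lateral to each current thoracic arrow.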